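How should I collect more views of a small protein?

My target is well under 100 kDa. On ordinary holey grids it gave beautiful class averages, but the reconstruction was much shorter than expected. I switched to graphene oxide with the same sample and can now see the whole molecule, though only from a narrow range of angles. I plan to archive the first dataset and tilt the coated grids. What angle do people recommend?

The telling detail is that the same sample looks short on one grid and whole on the other. Your first map describes only the majority of its particles. Those beautiful averages may be hiding an intact minority, and without a support to lie on, that minority may adopt the orientations you lack. Tilting costs signal, so search for it first.

1. Process the graphene oxide data separately. Compare similar views across preparations to identify the density that marks a whole molecule.
2. Reload every particle from the holey grids, including rejected classes, and remove the well-populated classes of partial molecules.
3. Run 2D classification on the remainder with more classes. Vary the number and repeat until no new complete views emerge. This matters most, because rare views now have room to form their own classes.
4. Keep classes with both secondary structure and the marker density, however sparse. Trust this selection over 3D classification, which can leave whole and partial molecules mixed.
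5. Compare orientation distributions. If they are complementary, merge the intact particles from both preparations, remove duplicates and refine.
6. If useful views remain scarce, collect more untilted, unsupported data. The micrographs required equal the particles needed divided by your intact yield per micrograph. Target the thinnest ice that holds particles. Holey gold offers more consistent usable area, but do not expect a higher intact fraction.
7. Check angular coverage, directional resolution and the helix count against prediction. Tighten the selection if the vulnerable region fades after merging.

The evidence for this approach is narrow, so measure your own intact fraction. It cannot help if complete classes are absent or just repeat the graphene oxide views.

In that event, try a small set at 30–35°. Tilting can improve maps at this size, but outcomes are mixed. Continue only if you see new views with clear secondary structure and a better map.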